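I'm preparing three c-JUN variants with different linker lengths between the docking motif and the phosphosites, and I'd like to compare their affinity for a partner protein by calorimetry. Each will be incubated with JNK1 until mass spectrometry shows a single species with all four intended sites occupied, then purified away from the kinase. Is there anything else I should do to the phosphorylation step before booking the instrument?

Your preparation is fine. Site order matters when you use partly phosphorylated material or design for timing. Then distance can mislead, since local sequence dominates among the downstream sites of purified c-JUN, and with findings varying across labs you would check by timing the original against a segment-swapped copy.

Your samples all reach verified full occupancy, so the product is the same whichever site filled first. Dialyse the variants and partner into the same buffer, measure their concentrations, include a heat-of-dilution control, and run the titrations as planned.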